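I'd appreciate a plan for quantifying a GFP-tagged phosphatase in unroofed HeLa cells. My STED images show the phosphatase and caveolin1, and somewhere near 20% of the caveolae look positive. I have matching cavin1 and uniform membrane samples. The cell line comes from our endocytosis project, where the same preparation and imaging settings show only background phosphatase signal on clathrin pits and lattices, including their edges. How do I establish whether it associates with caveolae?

Start by measuring occupancy in the images you already have. Find each caveolin1 center, ask whether phosphatase signal rises above background within about 75 nm, and divide the positives by the total.

A figure near 20% can deceive when a protein collects on clathrin coats, because their rims often touch caveolae. That possibility normally calls for imaging all three together. Your phosphatase is already known to be absent from those coats and their edges under these conditions, so they have no signal to lend. You can proceed with two colors.

Compare your occupancy with coordinates shuffled within each membrane and with the uniform label, using cavin1 to verify the scoring. Then average about 100 aligned caveolae to see whether the phosphatase profile follows caveolin1, and examine the positive spots individually so that averaging does not hide them.

If the enrichment holds across independent preparations, report association with a subset of caveolae on the bottom membrane. Follow up with an antibody against the native phosphatase to check that tagging or overexpression is not responsible.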